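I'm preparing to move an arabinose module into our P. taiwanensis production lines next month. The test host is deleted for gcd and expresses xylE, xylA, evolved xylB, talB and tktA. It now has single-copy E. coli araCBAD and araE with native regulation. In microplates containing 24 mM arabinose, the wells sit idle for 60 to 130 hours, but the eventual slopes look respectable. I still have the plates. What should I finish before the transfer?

Hold the transfer until you have tested a version without araE. Those respectable slopes may belong to mutants that disabled part of your module. In this host, native regulation and single-copy integration do not keep araE from impairing growth, and araCBAD alone supports good growth. More expression could make matters worse.

Start the rebuild today in your unevolved host. Keep araC, araBAD and the promoter region between them, and drop araE along with its promoter.

While that proceeds, recover colonies from independent late wells and return them to fresh arabinose. One batch can be enough to select variants that finish growing in a day or so. Sequence their cassettes. Repeated nonsense or frameshift mutations argue for discarding the affected gene, whereas a missense change calls for a deletion to learn whether it is needed.

Finally, grow original, recovered and rebuilt clones on arabinose and glucose for up to a week. This check matters because labs do not all see the same behavior. Transfer the smaller module once it reproduces the recovered isolates' lag and ln(OD) slope.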